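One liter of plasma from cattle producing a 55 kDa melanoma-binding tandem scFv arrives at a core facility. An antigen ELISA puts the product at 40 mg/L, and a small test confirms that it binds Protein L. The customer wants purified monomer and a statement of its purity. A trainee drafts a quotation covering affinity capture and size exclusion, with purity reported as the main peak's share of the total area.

**Question 1. What would that purity figure miss?**

It would count everything under the peak as product. Protein L is usually described as ignoring bovine immunoglobulins, yet plasma eluates can contain bovine IgG, complexes of albumin with product, and a kappa-chain species of roughly 50 kDa. The last of these coelutes with monomer, so peak area can overstate purity.

**Question 2. Which purification should the quotation cover?**

It should add Protein G, which binds the unwanted IgG while the Fc-free product flows through.

1. Precipitate with ammonium sulfate at 50% saturation and dissolve the pellet in PBS. Most albumin stays in the supernatant. At 30% saturation, expect to lose over half the product.
2. Bind to Protein L, wash, elute with acid, neutralize and exchange into PBS at pH 7.2.
3. Apply to Protein G and **collect the flow-through**. Try an aliquot first, and omit this step if the product binds. Protein A is a poorer choice because it can capture VH3-family fragments.
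4. Determine IgG by ELISA and report removal as 1 − (IgG mass after / IgG mass before), together with product recovery.
5. Resolve aggregates, dimer and monomer on Superdex 200.

**Question 3. What must be checked before delivery?**

Load about 500 ng per fraction on nonreducing 8% gels and silver-stain them to distinguish 50 from 55 kDa. Run reduced samples too, in which disulfide-linked light chains should appear near 25 kDa and intact product near 55 kDa. Because nonreduced albumin runs close to product, identify both by blot or ELISA. Pool the cleanest monomer fractions, avoiding the dimer shoulder, where albumin is more plentiful.

If kappa chains remain, tell the customer to test for interference with an antigen-negative control. Low-salt running buffer is not an established cure. Experience with this procedure covers only one construct, so the purity statement should give this batch's own measurements of each contaminant.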